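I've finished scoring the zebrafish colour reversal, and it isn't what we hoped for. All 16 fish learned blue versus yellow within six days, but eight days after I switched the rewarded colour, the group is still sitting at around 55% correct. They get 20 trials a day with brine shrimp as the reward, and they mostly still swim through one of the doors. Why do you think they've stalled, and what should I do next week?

My best guess is that many have dropped the old colour and fallen back on a favourite side, which earns about 50% when colour positions are balanced. They may also just need longer, since reversal often takes more time than acquisition and the fish have to climb from well below chance.

Before changing anything, plot each fish's daily accuracy and left versus right choices, scoring non-choices separately. Around 80% or more to one side indicates a position habit. A steady rise from 20 or 30% means they're still learning. A split between good and poor fish means the average is hiding successful reversers, in which case check whether the poor ones are being asked to choose a colour they initially disliked. If choices slow down or fail late in sessions, suspect satiation.

Next week, keep the reversed colours as they are. If side habits are common, add correction trials for all fish, repeating the same arrangement after an error and scoring only first attempts. Allow no more than three consecutive trials with the correct colour on one side. If they're filling up, give fewer shrimp per reward and feed only after testing.

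If they're still flat after another week, start each session with four or five guided trials with the wrong door blocked. Record any changes, and report days to criterion per fish, including those that never reach it.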